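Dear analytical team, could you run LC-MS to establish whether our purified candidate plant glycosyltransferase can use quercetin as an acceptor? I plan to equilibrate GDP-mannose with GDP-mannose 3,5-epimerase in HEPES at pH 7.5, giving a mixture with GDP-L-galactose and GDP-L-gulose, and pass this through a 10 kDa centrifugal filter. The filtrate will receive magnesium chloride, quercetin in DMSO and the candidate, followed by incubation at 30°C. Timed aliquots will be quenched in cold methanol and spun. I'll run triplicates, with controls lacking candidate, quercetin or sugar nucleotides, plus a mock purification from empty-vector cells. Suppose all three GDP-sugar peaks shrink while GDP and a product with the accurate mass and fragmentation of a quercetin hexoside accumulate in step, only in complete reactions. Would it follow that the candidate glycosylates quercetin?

The claim we need to test concerns the acceptor, so let's ask what else could produce a quercetin hexoside in these tubes. One possibility is a host enzyme that accompanies the candidate through purification. The empty-vector preparation addresses that, and the reaction lacking candidate covers both spontaneous chemistry and activity carried over from the epimerase preparation.

The loss of all three GDP-sugars deserves a closer look. The epimerase is far larger than the 10 kDa cutoff, so it should stay behind, and the sugars should not interconvert without it. The candidate might accept all three. Alternatively, a trace of epimerase might pass through and replenish one preferred donor from the other two, or some donors might be hydrolysed. Since the sugars are isomers, accurate mass and ordinary fragmentation would not reliably tell us which was attached. That limits any claim about donor preference, but each explanation still needs a transfer to quercetin to account for the product.

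Could hydrolysis explain everything? It would consume donors and release GDP, but it would not create a quercetin hexoside. We also have the reaction lacking quercetin to reveal acceptor-independent breakdown. Likewise, quercetin can oxidise or precipitate at pH 7.5, but that would lower the yield, and we are not using its disappearance as evidence.

We should also consider a hexoside contaminating the quercetin, or an adduct forming in the ion source. A contaminant would appear in the incomplete reactions and would not rise alongside GDP. A source adduct would track the retention time of its components, whereas a true glycoside normally elutes ahead of quercetin. Neither fits the full pattern well.

None of these alternatives holds up, so I would go ahead as planned. Given those results, we could conclude with high confidence that the candidate glycosylates quercetin in vitro. The sugar's identity, the attachment position and the enzyme's role in the plant would remain open, but your question does not depend on them.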